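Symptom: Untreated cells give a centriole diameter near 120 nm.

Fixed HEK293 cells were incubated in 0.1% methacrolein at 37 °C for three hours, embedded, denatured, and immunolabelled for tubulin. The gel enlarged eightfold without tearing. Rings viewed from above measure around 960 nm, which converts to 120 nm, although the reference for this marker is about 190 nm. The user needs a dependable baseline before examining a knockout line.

The likeliest cause is excessive anchoring. Methacrolein works best within about 7–10 minutes, after which it increasingly restricts the swelling of dense structures, probably through overfixation. Expect rings roughly 15% smaller by 20 minutes and a third smaller by three hours. Here the centrioles grew only 960 / 190, or about fivefold, so dividing by eight understates their size.

Start again with fresh coverslips.

1. Have the wash buffer at hand, then apply 0.1% (v/v) methacrolein for 7–10 minutes at 37 °C. This is the change that matters most. Do not combine it with gelation, which can make tubulin staining patchy.
2. Take the solution off on time and rinse in PBS two or three times, allowing 5 minutes per rinse.
3. Embed in 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, and 1% NaCl in PBS, with APS and TEMED at 0.15% each. Allow 1 hour at 37 °C. Lowering the dimethylacrylamide can give a bigger gel with poorly expanded centrioles.
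4. Heat at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl, and 50 mM Tris at pH 6.8. Urea/SDS or pH 8.8 tends to undersize rings by about a tenth, while six hours of heating oversizes them similarly.
5. Wash and swell the gel, stain it, swell it again, and measure its expansion.
6. Average about 20 end-on diameters taken at a fixed position along the barrel, and divide by the native reference. The answer should match the gel factor, with rings around 1,500–1,600 nm. Confirm continuous staining and a preserved diameter ratio between two concentric structures.

If a mismatch persists, run 3, 7, 10, and 20 minutes of anchoring side by side, because too little also reduces diameter. Tune denaturation afterwards, aiming for agreement with the gel.

These timings have limited support, all from cultured-cell centrioles. Repeat step 6 when the target, fixative, or acrylate batch changes, and do not assume they hold for tissue or other anchors.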